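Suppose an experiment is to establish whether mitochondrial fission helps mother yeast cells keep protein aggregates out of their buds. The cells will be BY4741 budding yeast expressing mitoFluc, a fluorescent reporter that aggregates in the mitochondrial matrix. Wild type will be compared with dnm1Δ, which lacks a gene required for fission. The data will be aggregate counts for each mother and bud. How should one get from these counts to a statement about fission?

First image the reporter with a mitochondrial marker in both strains, noting the shape of the mitochondria, where the aggregates sit and how many buds receive them.

The need for this follows from how the counts arise. A matrix aggregate reaches a bud inside a mitochondrion. Mitochondrial shape depends on the balance of fission and fusion, so removing fission while fusion continues also changes the compartment holding the aggregate. The count reflects both changes.

In BY4741 expressing mitoFluc, dnm1Δ holds its aggregates mainly in mitochondrial nets, and fewer buds inherit them than in wild type. Also deleting the fusion gene FZO1 keeps mitochondria tubular, and more buds inherit aggregates than in wild type. Remodeling stops in both mutants, so dnm1Δ alone would wrongly suggest that good retention never needs it.

The procedure follows from this.

1. Let the images choose the strains. A tubular single mutant can be used alone. With nets, as expected here, withhold any conclusion about fission.
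2. Add dnm1Δ fzo1Δ, deleting DNM1 first and integrating the reporter last. Its aggregates still merge, but more slowly than in wild type.
3. To probe that remaining clustering, add dnm1Δ mgm1Δ, which cannot fuse inner membranes. Its clustering nearly stops, and its inheritance is the highest of these strains.
4. To watch clustering, induce the reporter with 1 µM β-estradiol. Aggregates appear in about 90 minutes, so track them from 120 to 210 minutes after induction.
5. Divide the number of buds receiving any aggregate by the number of all buds. Inheritance rises with aggregate number, so then compare cells with matched counts.

The nets may conceal a defect caused by losing fission, or deleting the fusion gene may itself impair retention. Therefore report dnm1Δ alongside the double mutants, and describe their defect as the effect of losing fission and fusion together.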